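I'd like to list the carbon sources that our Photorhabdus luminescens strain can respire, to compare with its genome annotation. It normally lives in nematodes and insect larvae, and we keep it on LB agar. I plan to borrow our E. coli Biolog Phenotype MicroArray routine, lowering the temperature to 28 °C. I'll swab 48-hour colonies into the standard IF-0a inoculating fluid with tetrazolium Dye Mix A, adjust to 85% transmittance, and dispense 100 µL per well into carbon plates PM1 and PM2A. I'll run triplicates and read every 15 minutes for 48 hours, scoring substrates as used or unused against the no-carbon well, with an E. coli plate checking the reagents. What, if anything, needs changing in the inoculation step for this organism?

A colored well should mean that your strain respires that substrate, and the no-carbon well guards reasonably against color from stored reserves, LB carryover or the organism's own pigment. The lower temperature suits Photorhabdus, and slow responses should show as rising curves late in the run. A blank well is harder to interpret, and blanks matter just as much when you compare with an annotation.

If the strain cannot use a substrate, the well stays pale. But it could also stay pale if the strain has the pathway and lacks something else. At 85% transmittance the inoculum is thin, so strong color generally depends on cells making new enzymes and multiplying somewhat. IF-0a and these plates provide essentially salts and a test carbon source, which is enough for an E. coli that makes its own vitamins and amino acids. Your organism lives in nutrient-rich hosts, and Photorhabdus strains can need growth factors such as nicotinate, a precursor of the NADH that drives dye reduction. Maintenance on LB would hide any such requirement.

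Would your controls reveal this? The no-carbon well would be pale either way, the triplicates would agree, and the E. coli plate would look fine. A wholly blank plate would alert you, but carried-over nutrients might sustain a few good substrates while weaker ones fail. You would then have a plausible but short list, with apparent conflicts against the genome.

The same short list would result if the fluid actively suppressed your strain, so is IF-0a itself harmless to it? Every well shares that fluid, and its success with E. coli cannot vouch for another genus. Extra vitamins would not be expected to cure inhibition.

Here the useful evidence is experimental and could not have been predicted from the organism's lifestyle. IF-0a has been found to interfere with Photorhabdus growth and respiration, while a simple salts base with a little organic nitrogen works at 28 °C without added vitamins. This rests on few strains, and the size of the effect is uncertain.

I would therefore suspend the cells in modified M9 without ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8. Include Dye Mix A at 1× and Casamino Acids at 0.05% w/v, keeping the latter low because they also provide carbon. Confirm the choice in a few wells, comparing this base with IF-0a at equal cell density and with identical supplements, both with mannose and without it. A stronger response over the blank in M9 would show that the standard fluid was costing you signal.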